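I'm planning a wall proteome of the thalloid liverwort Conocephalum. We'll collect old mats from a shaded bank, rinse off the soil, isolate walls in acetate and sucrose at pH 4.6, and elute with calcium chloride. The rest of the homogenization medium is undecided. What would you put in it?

I would start from the fact that you are rupturing old tissue in acid. Rupture lets oxidizing enzymes make products that latch onto proteins, while acidity suppresses the reactive form of the usual protective thiols.

That combination probably explains why a related liverwort, Marchantia, yields blackish wall extracts even with DTT, despite unremarkable total phenolics. I can only suspect the same of Conocephalum, but it could leave real wall proteins off your list.

Borrow the Marchantia remedy for a pilot. Divide your oldest material, giving both halves protease inhibitors, 20 mM DTT and 1% polyvinylpolypyrrolidone. For one half, also put 10 mM TCEP in the buffer, since this reductant works in acid, and correct the pH to 4.6. Do this before homogenizing, as gel filtration is unlikely to rescue a dark extract. If the suspicion is right, the TCEP half should be much paler. Adopt that medium if it also gives distinct gel bands.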